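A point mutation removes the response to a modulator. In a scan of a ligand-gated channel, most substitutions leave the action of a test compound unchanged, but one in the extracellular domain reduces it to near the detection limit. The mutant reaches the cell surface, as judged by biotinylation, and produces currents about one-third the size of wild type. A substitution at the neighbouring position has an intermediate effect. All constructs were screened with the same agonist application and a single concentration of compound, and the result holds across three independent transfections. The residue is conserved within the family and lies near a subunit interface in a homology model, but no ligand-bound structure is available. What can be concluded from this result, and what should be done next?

The residue matters for modulation under these conditions, but it has not been shown to bind the compound. Altered gating could equally explain the result, including the neighbour's effect, and the smaller currents make that the first thing to test.

1. Measure agonist concentration-response curves for wild type and both mutants. A shifted EC50 can hide a potentiator through saturation or let agonist overcome an inhibitor. Retest at matched activation, around EC10 to EC20 for potentiation or EC50 for inhibition, with application fast enough to resolve desensitization.
2. Run full compound curves up to the solubility limit. A rightward shift suggests weaker binding and a lower maximum suggests impaired coupling, although neither is decisive.
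3. Test a modulator acting at another site. Losing that response too points to a general gating defect, which partial agonist or single-channel measurements can confirm.
4. If the loss is selective, try conservative substitutions and residues across the interface, then test whether the compound protects an introduced cysteine from modification.

If matching activation restores normal modulation, the original result reflected agonist sensitivity. A selective potency loss with normal gating and protection would support a binding site, though establishing contact needs photolabelling or a structure.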